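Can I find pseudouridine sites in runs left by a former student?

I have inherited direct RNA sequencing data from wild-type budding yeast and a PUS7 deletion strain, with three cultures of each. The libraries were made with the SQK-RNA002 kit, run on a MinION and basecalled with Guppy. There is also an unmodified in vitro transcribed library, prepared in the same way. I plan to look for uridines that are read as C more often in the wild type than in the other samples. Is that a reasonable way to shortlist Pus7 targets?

Best answer: Yes, go ahead. The approach runs into trouble with RNA004, where basecalling often reads real pseudouridine as U and a mismatch requirement discards true sites. For those data, you would score Dorado occupancy minus the false-positive rate of the same 9-mer in unmodified RNA. Your libraries are RNA002, where the U-to-C miscall is the established signal, so that procedure does not apply.

Align all samples with identical settings and remove genomic variants. At each well-covered uridine, divide the C calls by the total base calls. Keep positions where that fraction is reproducibly higher in the wild type than in the unmodified library, and falls towards background in the deletion strain. Inspect the alignments for mismapping. Use the fractions to shortlist sites, but do not read them as exact occupancies, because miscalling depends on sequence context.

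Results vary between labs with either chemistry, so none of this is guaranteed everywhere. Check that known pseudouridines show the miscall in your runs, and confirm your main targets with a chemical assay.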